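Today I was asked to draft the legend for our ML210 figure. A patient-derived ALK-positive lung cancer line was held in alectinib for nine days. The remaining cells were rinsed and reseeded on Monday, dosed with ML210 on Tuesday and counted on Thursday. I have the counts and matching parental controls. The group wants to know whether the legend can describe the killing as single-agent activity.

A quick "single-agent" label could misdescribe a combination effect, because ALK can stay inhibited after alectinib leaves the medium. I need phospho-ALK and total ALK from identically handled wells at dosing and counting, compared with untreated parental cells and persisters left on drug. If the ratio remains near the on-drug level, I will find when it first recovers, then retest ML210 with and without alectinib and confirm that the cells are still tolerant. Until then, my legend will read "sensitive in inhibitor-free medium one day after washout; ALK suppression may persist".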